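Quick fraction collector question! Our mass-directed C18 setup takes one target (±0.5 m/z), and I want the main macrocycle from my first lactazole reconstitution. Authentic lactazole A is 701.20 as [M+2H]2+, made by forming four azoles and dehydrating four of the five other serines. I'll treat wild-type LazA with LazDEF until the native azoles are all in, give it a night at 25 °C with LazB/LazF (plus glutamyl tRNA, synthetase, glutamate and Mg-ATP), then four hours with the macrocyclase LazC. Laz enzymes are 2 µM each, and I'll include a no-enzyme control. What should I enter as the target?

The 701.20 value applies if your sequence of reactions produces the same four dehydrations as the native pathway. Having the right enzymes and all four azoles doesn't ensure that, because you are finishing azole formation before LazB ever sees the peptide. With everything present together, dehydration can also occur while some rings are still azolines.

You are also holding LazC back, which raises a second question: why does the fifth serine normally survive? If LazB cannot use it, the delay won't matter. If it is merely slow, and ring closure ordinarily gets there first, a night without LazC could dehydrate it too.

One change might therefore cost you a dehydration, giving 710.21, while the other might add one, giving 692.20. Either would send your main product to waste with the collector on 701.20, and thinking about the mechanism won't tell you which effect prevails.

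The deciding information is empirical. Given long enough without LazC, the dehydratase can convert all five free serines even with the azoles already in place. The main macrocycle is then 18 Da lighter than lactazole A, with only a little native material alongside it.

Enter 692.20 for your schedule, and treat what you collect as an analogue with one extra dehydration. First inject a small aliquot in full-scan mode and extract all three ions, to make sure that it is the strongest in your reaction.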